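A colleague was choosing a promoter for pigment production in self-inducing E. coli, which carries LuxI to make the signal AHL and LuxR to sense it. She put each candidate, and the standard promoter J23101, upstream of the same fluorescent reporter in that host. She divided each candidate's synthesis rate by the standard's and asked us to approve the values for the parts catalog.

The denominator needs replacing first. LuxR plus AHL can repress J23101 without slowing growth, and her host supplies both, so every value may be inflated. Because these cells make their own AHL, she should rebuild the reference without LuxR and measure that cassette's burden separately. Using background-subtracted fluorescence F, she should average S = (dF/dt)/OD over exponential growth and report S(candidate)/S(LuxR-free J23101). The evidence comes from limited conditions, so she should check her own system by measuring J23101 in LuxI-free cells, with and without LuxR, each with and without added AHL.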